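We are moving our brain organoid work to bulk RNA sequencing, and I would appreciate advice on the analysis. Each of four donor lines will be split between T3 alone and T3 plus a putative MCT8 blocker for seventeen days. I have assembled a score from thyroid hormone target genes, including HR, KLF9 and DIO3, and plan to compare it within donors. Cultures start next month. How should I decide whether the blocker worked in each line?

Your read counts will arise from receptor activity, downstream of hormone entry through several transporters and breakdown by deiodinases. After weeks with T3, inhibiting either MCT8 or deiodination can increase target expression over T3 alone. Sequencing will register that just as qPCR would, so an effective blocker need not lower your score.

Build the decision around the medium. Use 20 nM T3, and add vehicle wells, organoid-free T3 wells, and T3 arms with 100 µM silychristin or 30 µM iopanoic acid. Start inhibitors 24 hours early. Keep six to ten organoids in 4 mL, and sample for LC-MS/MS 72 hours after the last full replacement.

For each donor, compute 1 − (T3 with organoids / organoid-free T3). Call inhibition when this depletion clearly drops, the references work, and size and apoptosis exclude tissue loss. Then quantify 3,3′-T2 and 3′-T1. A steady T2 / (T2 + T1) favours transport as the target, while a sharp increase favours deiodinases.

Keep your score as supporting information. These expectations come from one laboratory at high doses, so pilot each line before fixing thresholds.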